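At a glance, I would take a bead that traces a blob to mean that its molecular motor isn't turning. Yet many such beads do rotate, and selecting only neat rings can lower the measured speed while the kinetic curves still look normal.

Likewise, I would drop a candidate fertility-restoring gene in maize if one fertile descendant lacked the mutation. But fresh mutations in other genes also restore pollen, so I might be dropping the right one. Both mistakes treat an imperfect example as a false one.

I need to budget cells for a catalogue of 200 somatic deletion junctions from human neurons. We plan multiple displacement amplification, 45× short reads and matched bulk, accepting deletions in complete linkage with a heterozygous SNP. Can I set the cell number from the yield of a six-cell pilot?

That yield will depend on a rule with no room for exceptions, which undercounts whenever real cases are noisy. My blob is a true deletion with one read mismapped or mis-clipped into looking like reference. Complete linkage sacrifices around 30% of deletions, so I would order too many cells.

I will let one such read through on the deletion haplotype, and no deletion reads on the other. Unlike plants, my exceptions can't be crossed again, so I will fit each cell's falling candidate rate against read support and choose the lowest cutoff giving under 10% estimated artifacts. The budget will come from those calls.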